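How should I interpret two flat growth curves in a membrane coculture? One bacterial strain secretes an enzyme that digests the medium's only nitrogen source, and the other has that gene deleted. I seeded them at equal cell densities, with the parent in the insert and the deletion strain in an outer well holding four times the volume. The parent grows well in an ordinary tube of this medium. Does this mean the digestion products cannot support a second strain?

Your outer well holds four fifths of the starting cells, and none of them makes the enzyme. They can still consume whatever diffuses through, which may leave the parent too little to repay its investment. Flat curves can therefore occur even when the products are readily shared.

Work out the non-producer fraction by multiplying density by volume for each strain, then dividing the deletion strain's number by the sum. Yours is 0.8. For Bacillus on protein, that can suppress both strains below measurable growth. Put the parent in the outer well and it becomes 0.2, where both may thrive.

This is not universal. Labs working on other organisms get differing outcomes, including mixtures that finish level with or ahead of pure producers. Since swapping also changes position, follow up in one fixed arrangement with a range of inoculum ratios and substrate concentrations, taking each to its plateau.

Include the parent facing uninoculated medium to test whether dilution alone explains the failure, and repeat with directly usable nitrogen, which should support both strains.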